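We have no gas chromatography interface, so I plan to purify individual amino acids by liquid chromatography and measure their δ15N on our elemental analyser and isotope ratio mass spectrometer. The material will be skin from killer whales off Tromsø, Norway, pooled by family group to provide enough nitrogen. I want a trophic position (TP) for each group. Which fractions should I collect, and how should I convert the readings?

In Norwegian killer whale skin, the proline–phenylalanine gap yields plausible values through TP = 1 + (Pro − Phe − 3.1)/4.5, while the usual glutamic acid equation undershoots by about two levels. Changing instruments won't fix that. Results aren't consistent across labs, and the proline formula can misorder species or, in teeth, diet groups. I'll collect all three fractions, plus others so I can try clustering if TP misses modest differences, as threonine is unreliable. I'll test both approaches on known-diet pools, and use what passes only within this population and tissue.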